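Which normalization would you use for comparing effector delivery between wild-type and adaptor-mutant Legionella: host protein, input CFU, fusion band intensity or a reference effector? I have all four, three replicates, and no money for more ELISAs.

I'd normalize to host protein, assuming these are CyaA fusions read by cAMP ELISA. Reporting pmol cAMP per mg of protein is conventional and corrects for differences in cell number and recovery between wells. The other three measurements work best as controls, since each extra division adds noise.

1. Use input CFU to show that the inocula were comparable. If they differ consistently between strains, add a CFU-adjusted analysis, remembering that cAMP isn't necessarily proportional to dose and that input doesn't measure uptake.

2. Show the fusion blot alongside the cAMP data. Densitometry is too imprecise to make a good denominator, and losing an adaptor can itself affect effector stability. If the mutant has half as much fusion but twentyfold less cAMP, expression is an unlikely explanation. If both fall similarly, you can't confidently claim a delivery defect.

3. Plot the reference effector separately. If it is known to be adaptor independent and is delivered normally, it shows that the mutant still contacts cells and has a working transporter. If it also drops, the ratio of test to reference becomes the better measure of whether your effector is selectively affected. In that case, check your harvest ODs, because ΔicmS cells degrade the coupling protein DotL on entering stationary phase, which lowers export generally. Harvesting in late exponential phase avoids this in future runs with inducible fusions.

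For the analysis, average technical wells, log transform the cAMP per mg values, and compare strains paired by experiment, provided your three replicates are independent infections. A paired t test suits one mutant, while ANOVA with experiment as a block and Dunnett's test suits several. Show all three points and the fold change with its confidence interval. You can display percent of wild type, but run the statistics before setting every wild-type value to 100.

Check that the mutant readings fall within the standard curve, and report any below it as upper limits. Finally, recalculate the result with each normalization. If the conclusion holds throughout, say so in the paper. None of this needs another ELISA.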